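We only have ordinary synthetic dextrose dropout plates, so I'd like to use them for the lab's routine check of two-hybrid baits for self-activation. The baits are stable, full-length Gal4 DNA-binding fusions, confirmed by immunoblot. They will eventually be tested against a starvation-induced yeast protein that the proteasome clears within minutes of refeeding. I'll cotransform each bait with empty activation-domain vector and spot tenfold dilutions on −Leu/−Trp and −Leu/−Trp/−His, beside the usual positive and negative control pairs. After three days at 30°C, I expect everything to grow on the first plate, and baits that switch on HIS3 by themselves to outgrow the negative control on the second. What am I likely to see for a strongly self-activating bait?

My first question is whether dextrose could hide activation, since glucose represses the native galactose genes. Much of that repression works by lowering Gal4 expression and through Gal80 inhibition. Standard Gal4 two-hybrid strains lack both native proteins, and the fusions come from promoters active on glucose. The reporter should therefore respond, and the positive pair will show that on the same plate.

Next I consider the starvation-induced partner, which could well disappear on fed cells. That matters for the eventual interaction test, but this check contains only bait and empty activation-domain vector. Self-activation needs the bait to bind the reporter promoter and recruit transcription machinery, so the partner's turnover has no bearing on it. Nor is a missing bait a likely source of false reassurance, as the fusions are stable and confirmed full-length by immunoblot.

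Could leaky HIS3 expression blur the comparison? Some strains grow faintly without histidine, and carried-over nutrients can leave a haze in the densest spot. The negative pair shares that background, however, and tenfold dilutions should separate it from the robust growth that strong activation supports.

A potent activator might also slow growth by tying up transcription factors. That would show on −Leu/−Trp as well, so reading each bait against its own spots there distinguishes poor health from a silent reporter.

None of these changes the plan. After three days, I expect a strongly self-activating bait to grow on −Leu/−Trp/−His well down the dilution series, nearly matching its growth on −Leu/−Trp and resembling or exceeding the positive pair. The negative pair should grow well on −Leu/−Trp but give little or nothing without histidine beyond the densest spot. I would run the check as planned on the ordinary dextrose plates.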